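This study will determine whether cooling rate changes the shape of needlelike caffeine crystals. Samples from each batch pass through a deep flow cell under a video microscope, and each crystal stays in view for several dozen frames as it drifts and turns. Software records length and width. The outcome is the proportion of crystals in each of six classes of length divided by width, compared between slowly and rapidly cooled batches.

We will track each crystal across all focused frames and measure it where its long axis is most nearly perpendicular to the optical axis, indicated by its greatest apparent length. One crisp image is insufficient because a tilted needle simply looks stubbier, its length reduced by the cosine of the tilt.

Since the size of this error is unknown here, we will compare first acceptable and best frames in a random subsample and merge unstable classes. Crystals captured only once will be reported in broad classes, with their ratios flagged as probably low.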